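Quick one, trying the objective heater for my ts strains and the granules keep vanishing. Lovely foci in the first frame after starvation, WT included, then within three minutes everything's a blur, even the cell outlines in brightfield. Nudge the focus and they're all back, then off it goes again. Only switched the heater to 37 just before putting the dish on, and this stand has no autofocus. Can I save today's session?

Yes. This is thermal focus drift as the objective warms, which is why brightfield blurs too and refocusing restores the granules.

Leave the heater at 37°C for 30 to 45 minutes with a spare dish on the oil, and shield the stage from draughts. Meanwhile, prewarm your medium and dishes. Once spare cells hold focus for five minutes, start a freshly starved sample, as the current one has had an uncertain temperature shift. Give each dish five to ten minutes to settle.

If it still creeps, refocus in brightfield before each time point and take a stack of about 8 µm in 0.5 µm steps. Next time, switch the heater on an hour ahead.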